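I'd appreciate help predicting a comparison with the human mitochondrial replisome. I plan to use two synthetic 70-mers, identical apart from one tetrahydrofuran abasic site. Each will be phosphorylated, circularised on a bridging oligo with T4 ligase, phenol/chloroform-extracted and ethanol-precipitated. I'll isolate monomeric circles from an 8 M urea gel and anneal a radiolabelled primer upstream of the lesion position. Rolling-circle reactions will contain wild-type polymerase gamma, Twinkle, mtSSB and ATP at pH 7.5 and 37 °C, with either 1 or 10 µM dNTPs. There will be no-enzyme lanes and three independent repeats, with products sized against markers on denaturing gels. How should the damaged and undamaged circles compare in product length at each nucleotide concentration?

A broken template could mimic a lesion block, so it is worth asking whether the damaged circles would be selectively nicked. A natural abasic site cleaves readily by beta-elimination, but tetrahydrofuran lacks the aldehyde needed for that reaction and tolerates extraction, urea gels and annealing. Your denaturing purification also separates closed circles from linear strands. Most of the damaged circles would have to break afterwards to explain a strong block, which is unlikely with purified proteins unless they carry substantial AP endonuclease contamination.

The other consideration is whether low dNTPs would shorten the control products enough to hide the difference. At 1 µM, polymerase gamma is slower and its proofreading competes more effectively with extension. Even so, the control needs only to pass the lesion position and complete a few turns to be clearly distinguishable, which it should manage with Twinkle and ATP. On the damaged circle, the polymerase meets a non-instructive site where insertion and extension are both poor and proofreading removes much of what it does insert. Any molecule that gets through meets the same lesion 70 nucleotides later, so even 10% bypass would leave only about 1% passing it twice.

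I would expect the undamaged circles to give products many turns long, roughly hundreds to thousands of nucleotides depending on incubation time, and to be longer and more abundant at 10 µM than at 1 µM. The damaged circles should give mainly a short stall product at both concentrations, equal to the primer plus the intervening template and ending just before or opposite the lesion. Bypass should be negligible at 1 µM and at most slight at 10 µM, perhaps appearing as a faint band 70 nucleotides higher. You can reasonably read that contrast as blockage of the replisome by the abasic site.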